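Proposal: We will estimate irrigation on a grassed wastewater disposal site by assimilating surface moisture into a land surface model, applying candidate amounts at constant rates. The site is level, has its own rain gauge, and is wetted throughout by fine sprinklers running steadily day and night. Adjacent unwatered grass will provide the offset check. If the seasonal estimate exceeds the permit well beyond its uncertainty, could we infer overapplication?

Review: The delivery pattern is prescribed while the amount is fitted, so any mistake in the first would surface in the second. That matters on farms watered each morning, where bursts can leave modeled soil wetter overall than a trickle does. Since 0.01 cm³/cm³ can mean 20% or more in irrigation, totals there can be inflated by half while correlating beautifully. Findings vary between groups, so such farms need checking.

That bias requires the real and modeled schedules to differ. Your sprinklers never stop, so constant application describes them correctly. An excess of that size would be reasonable evidence of overapplication. Keep the method as written, and report the total with its uncertainty.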